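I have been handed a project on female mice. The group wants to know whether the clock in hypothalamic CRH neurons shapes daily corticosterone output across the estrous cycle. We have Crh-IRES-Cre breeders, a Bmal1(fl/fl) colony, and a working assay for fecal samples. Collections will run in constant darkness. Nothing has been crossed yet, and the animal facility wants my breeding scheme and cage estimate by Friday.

My habit is to keep Cre heterozygous, but that could waste the year. One Crh-IRES-Cre copy can leave BMAL1 in paraventricular CRH neurons, presumably through incomplete recombination. I would see normal rhythms and wrongly dismiss their clock. I need Crh(Cre/Cre); Bmal1(fl/fl) females.

I will cross the two lines, then cross the double heterozygotes to Bmal1(fl/fl), then intercross the Crh(Cre/+); Bmal1(fl/fl) offspring. A quarter of those pups will be knockouts, so I should budget one knockout female per eight pups. My PCR must detect both wild-type and knock-in Crh alleles, or I cannot count copies.

Could two knock-in alleles disturb the hormone by themselves? I will answer that with Crh(Cre/Cre); Bmal1(+/+) females, and abandon homozygosity if they are abnormal.

The evidence is thin and comes from males, and other labs' results are mixed. Before expanding, I will therefore co-stain CRH and BMAL1 in floxed females with one and two copies, giving intraventricular colchicine 24 hours before perfusion. I want BMAL1 gone from CRH neurons but present in their neighbors and the suprachiasmatic nucleus.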